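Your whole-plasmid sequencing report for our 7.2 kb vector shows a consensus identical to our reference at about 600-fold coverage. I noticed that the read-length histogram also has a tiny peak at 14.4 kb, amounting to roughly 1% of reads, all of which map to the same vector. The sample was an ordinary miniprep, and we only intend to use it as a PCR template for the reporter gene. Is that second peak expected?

Yes, that is expected, and your prep is fine to use. A peak at exactly twice the plasmid length, made up of reads that map to the same vector, is almost certainly a plasmid dimer. These form when two copies recombine in E. coli, and around 1% is unremarkable in a miniprep. Occasionally two molecules are also recorded as a single read, which is equally harmless.

A dimer carries the same reporter sequence as the monomer and will give the same PCR product, so there is no need to purify, retransform or resequence anything. Go ahead with about 1 ng of template in a 50 µL reaction.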